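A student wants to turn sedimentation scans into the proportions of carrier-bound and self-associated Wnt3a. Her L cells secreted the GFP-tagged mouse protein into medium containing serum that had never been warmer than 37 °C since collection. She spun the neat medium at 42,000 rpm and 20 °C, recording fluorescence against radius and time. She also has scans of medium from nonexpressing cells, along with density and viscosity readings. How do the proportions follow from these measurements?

Fit the ordinary c(s) distribution and take its area fractions at face value. Serum treated at 56 °C would have lowered the afamin-bound share and called for unheated and afamin-supplemented controls. Hers never exceeded 37 °C, so these are unnecessary.

To derive the calculation, balance centrifugal force against buoyancy and drag. A particle's sedimentation coefficient s is then proportional to (1 − v̄ρ)/η, with v̄ its partial specific volume, ρ the solvent density and η the viscosity. Taking the ratio to water at 20 °C, marked w, gives:

s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ).

On this scale, albumin-associated background lies at 4.2 S, as her blank should confirm. The afamin complex lies near 7.0 S, and larger forms begin with a probable trimer near 9.6 S.

Each species contributes a boundary step proportional to its fluorescence, and fitting converts that step into peak area. Its share of the signal is therefore its area divided by the total. She can expect roughly a third in the afamin complex and half in larger forms, some of which may include serum components.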